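A biochemist naturally assumes that a mutant which stops binding in cells has lost its affinity. Yet trimming the last residue from a docking site for 14-3-3 proteins also hinders the phosphorylation that docking requires. Supply the phosphate synthetically, and binding is only moderately weakened.

Likewise, a mutation meant to freeze an RNA helicase on its partners by stopping ATP hydrolysis can also loosen its grip on them, possibly by changing its shape. Both alterations do more than their designers intended.

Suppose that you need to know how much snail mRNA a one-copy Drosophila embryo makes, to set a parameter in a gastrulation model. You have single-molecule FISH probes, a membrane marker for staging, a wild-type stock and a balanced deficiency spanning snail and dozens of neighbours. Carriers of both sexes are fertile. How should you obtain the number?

This tool also removes more than its target, and any extra consequences will be booked to the intended loss.

| Alteration | Intended loss | Extra casualty |
|---|---|---|
| Trimmed site | Binding contact | Phosphorylation |
| Helicase mutation | Hydrolysis | Partner binding |
| Deficiency | One embryonic snail copy | Probably normal egg contents, if the mother carries it |

A carrier mother can raise snail expression even though the embryo transcribes the gene itself. Your model could then treat partial compensation as complete. That upward direction is a fact about snail which the analogies cannot supply.

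Cross deficiency fathers to wild-type mothers, and use mothers from that same stock for the two-copy controls. Divide the mean one-copy count by the mean two-copy count, and give this ratio to the model. Run the reciprocal cross alongside, and report both ratios if they differ.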